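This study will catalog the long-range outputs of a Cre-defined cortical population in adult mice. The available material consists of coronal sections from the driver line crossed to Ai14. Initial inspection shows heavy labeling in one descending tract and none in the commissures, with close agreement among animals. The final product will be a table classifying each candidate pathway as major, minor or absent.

No pathway will be classified as minor or absent from Ai14 material alone. Labeling sufficient for a dense tract can miss dispersed fibers entirely, and bilateral expression conceals which side a branch came from. Agreement among animals resolves neither problem, because every brain shares both.

Empty pathways will be retested with unilateral injections of AAV2-CAG-Flex-ArchT-GFP, starting at 200 nL and allowing three to four weeks for expression. Several source areas will be sampled, with large injections included for each. A brain will qualify only if its GFP-positive cell bodies express tdTomato and lie within the intended layer and hemisphere.

Tract and target will be scored separately in serial sections, beginning opposite the injection. Target branches will count even without a visible midline crossing. Each outcome will be listed beside its injection size, and negatives from small injections will carry little weight.

Because the frequency of reporter misses is unknown, the table will show both labels' results. Any claim of absence will specify the areas tested and be checked by single-axon reconstruction.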